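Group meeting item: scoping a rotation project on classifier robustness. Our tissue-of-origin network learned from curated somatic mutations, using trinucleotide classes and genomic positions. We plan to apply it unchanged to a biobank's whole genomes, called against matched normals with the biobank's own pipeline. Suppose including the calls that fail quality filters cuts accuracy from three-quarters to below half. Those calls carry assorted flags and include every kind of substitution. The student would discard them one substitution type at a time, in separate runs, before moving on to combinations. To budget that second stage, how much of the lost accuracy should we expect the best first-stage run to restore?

My first instinct is that mixed junk needs a mixed cure. With six substitution types, each run might restore about a sixth of the loss. What does that assume? It assumes the damage is spread as widely as the labels are. Do I know that? No. Every type being present says nothing about their proportions. Assorted flags do not imply assorted causes either, since one artefact can trip several filters.

How would bad calls become wrong predictions? They shift the trinucleotide spectrum and the distribution of mutations along the genome. The network learned from curated calls, so it will read those shifts as biology. A concentrated excess in a few contexts can imitate a tissue's signature and pull many tumours toward the same wrong label.

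Are artefacts usually concentrated? Often they are. Oxidative damage gives C to A changes, deamination gives C to T, and some sequencer errors favour T to G. A shared pipeline can repeat the same bias across a whole biobank. Removing that one type would also remove its share of the positional distortion.

What argues the other way? Germline leakage could span many types, but matched normals should limit it. Mapping errors could distort positions across all types, and I cannot exclude that. If failed calls vastly outnumber real ones, even the leftovers could swamp the signal. Still, the student will pick the best of six runs, and I think a skewed burden is more likely than an even one.

I would expect the best run to restore more than half of the lost accuracy, plausibly most of it, giving roughly 60 to 70 percent accuracy. My confidence is only moderate, and I cannot name the winning type. Budget combinations as a short, conditional follow-up. Before fixing the schedule, tabulate the failed calls by substitution and context, and allow more time only if they prove evenly spread.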